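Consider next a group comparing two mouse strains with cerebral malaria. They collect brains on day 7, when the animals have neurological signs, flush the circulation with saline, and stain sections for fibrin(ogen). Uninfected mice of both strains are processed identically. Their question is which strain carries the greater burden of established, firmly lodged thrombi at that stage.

Should the flush worry us? It would if we were dating the very beginning of coagulation, because the earliest coagula drift about and can probably be rinsed away. We would then need to look inside unperfused vessels. But these researchers are measuring firmly lodged thrombi, which are exactly what stays behind. Perfusion helps them by clearing the plasma fibrinogen that would obscure those deposits. So they should carry on, measure stained area with a common threshold, average within each mouse, and compare the strains relative to their uninfected controls.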